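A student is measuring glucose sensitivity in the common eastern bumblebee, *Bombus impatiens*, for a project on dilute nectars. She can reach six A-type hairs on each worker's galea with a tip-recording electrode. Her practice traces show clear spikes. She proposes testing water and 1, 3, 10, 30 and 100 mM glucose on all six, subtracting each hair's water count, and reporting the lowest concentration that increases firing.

Her six hairs may differ in how strongly they respond to water alone. In *Bombus terrestris*, hairs 4–6 from the tip respond more than hairs 1–3, with spikes that cannot be separated from the main sugar neuron's.

**Question 1. Why might her subtraction give the wrong threshold?**

It assumes that water firing continues unchanged in glucose. Yet in *B. terrestris*, even nonstimulating sugars abolish that firing above approximately 10 mM. If glucose does this in her bees, her difference equals glucose spikes gained minus water spikes lost. A real response can vanish, pushing the threshold upward. An additive position term cannot absorb a loss that depends on concentration, while omitting the blank would mistake water firing for detection.

**Question 2. Which hairs should she use?**

She should use the same water-quiet positions in every bee and exclude the rest. In *B. terrestris*, that means hairs 1–3, but the evidence is slight and confined to one subspecies. For her species, she must first map water responses at all six positions. She should then follow the remaining background with a lactose series, checking that lactose is nonstimulating here too, and fix her selection before examining glucose responses.

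**Question 3. How does she get a threshold from those hairs?**

She presents demineralized water and then the glucose series, spacing contacts by three minutes or more. Her counting window runs from 0.1 to 1.1 seconds after the artifact. After confirming that the *B. terrestris* timing rules suit her traces, she retains single spikes and bursts with 5–10 ms intervals, removing the extra spike from doublets under 2.5 ms.

Keeping hairs separate, she fits `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor and an error distribution supported by the residuals. She reports the lowest concentration significantly exceeding water after multiplicity correction, together with the one below. Whether the bees behaviorally detect nectar that dilute requires a separate test.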